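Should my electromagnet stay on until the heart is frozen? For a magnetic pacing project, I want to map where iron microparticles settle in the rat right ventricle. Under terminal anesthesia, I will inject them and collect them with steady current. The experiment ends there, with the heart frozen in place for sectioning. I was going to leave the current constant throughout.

Yes, leave it on until the tissue is frozen solid. Field-free gaps matter when particles have to trigger beats: in rats paced at 5 Hz, a quarter-strength holding current or 40 ms gaps nearly eliminate capture. Your experiment ends at collection, so there is no capture to lose, and switching off would only let the particles drift from the places you want to map.

Clamp the magnet in position, make sure the coil tolerates the run time, and mark which side of the heart faces it. Then freeze under constant current as planned.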